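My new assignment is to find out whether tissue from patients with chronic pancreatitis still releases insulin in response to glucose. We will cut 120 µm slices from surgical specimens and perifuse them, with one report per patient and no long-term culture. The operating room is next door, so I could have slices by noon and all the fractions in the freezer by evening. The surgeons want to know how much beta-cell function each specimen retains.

That noon-to-evening gap bothers me. Slices respond sluggishly to glucose just after cutting, apparently even with hours of rinsing, so I could blame the disease for something our blade did. I will culture them for roughly 24 hours on gas-permeable dishes at 30 °C with protease inhibitors, and only then perifuse and calculate stimulated insulin relative to basal. Support for this delay is modest, and fibrotic tissue may behave differently. I will therefore test neighboring slices from the first specimens on both days.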